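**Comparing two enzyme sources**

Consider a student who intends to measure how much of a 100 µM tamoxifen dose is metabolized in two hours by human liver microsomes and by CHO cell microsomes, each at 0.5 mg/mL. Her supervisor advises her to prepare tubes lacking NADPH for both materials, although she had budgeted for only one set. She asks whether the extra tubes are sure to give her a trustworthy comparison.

With only one set, her comparison would be biased by tens of percentage points. About half the drug disappears from liver incubations lacking NADPH, and far less from CHO incubations, even in glass. A CHO control therefore inflates liver turnover, while a liver control masks CHO turnover.

Yes, the extra tubes remove that mismatch, because each reaction is compared with its own material's background. This rests on the logic of the subtraction and on practical use, as the two designs have not been formally compared. The tubes do not prevent loss or guarantee that weak metabolism will be detectable.

She should run both preparations with and without NADPH, include a microsome-free blank, and record measured and nominal concentrations. For each preparation:

Depletion (%) = 100 × (parent without NADPH − parent with NADPH) / parent added.

A difference within replicate scatter is unresolved. If loss or scatter rivals depletion, she should measure metabolites against authentic standards, subtract control amounts, check product recovery and treat totals as lower bounds. She should follow her supervisor's advice and prepare both sets.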